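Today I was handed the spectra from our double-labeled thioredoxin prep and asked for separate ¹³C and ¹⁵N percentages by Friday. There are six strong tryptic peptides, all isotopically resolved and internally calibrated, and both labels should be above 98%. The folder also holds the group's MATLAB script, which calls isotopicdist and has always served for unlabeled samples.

I could just edit the abundances, but at this enrichment isotopicdist may put peptide peaks over 5 ppm out, and I would wrongly blame the spectrometer. Separating the two labels takes 1 ppm, so I'll compute centroids directly with emass.

Since that error is thinly documented, I'll test both programs at 100% against the unlabeled monoisotopic mass plus 1.0033548 Da per carbon and 0.9970349 Da per nitrogen. Once emass agrees well within 1 ppm, I'll search enrichment pairs for the lowest RMSE between scaled intensities, allowing only 1 ppm for matches.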